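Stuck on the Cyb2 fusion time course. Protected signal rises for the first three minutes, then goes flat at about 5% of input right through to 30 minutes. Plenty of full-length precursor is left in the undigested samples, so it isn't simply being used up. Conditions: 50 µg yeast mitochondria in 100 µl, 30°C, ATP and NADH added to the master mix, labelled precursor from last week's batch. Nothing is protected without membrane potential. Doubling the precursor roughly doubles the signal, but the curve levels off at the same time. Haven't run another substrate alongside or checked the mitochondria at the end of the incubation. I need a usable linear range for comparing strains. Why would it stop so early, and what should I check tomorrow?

My first suspect is that the mitochondria run out of energy. At 0.5 mg/ml they can use up NADH or oxygen within minutes, especially if they sit in the master mix beforehand. A close second is that only a small fraction of the precursor is competent, or that it quickly folds or aggregates. Leftover full-length protein doesn't exclude this. Doubling the signal fits either explanation but argues against saturated import sites.

Tomorrow, run a reaction for ten minutes, split it, and add fresh precursor, fresh NADH and ATP with aeration, fresh energised mitochondria, or nothing. Sample ten minutes later. A second burst with fresh precursor means the mitochondria are fine and the precursor is limiting. Rescue by either of the other additions points to the energy supply or the mitochondria. Su9-DHFR added at ten minutes makes a good independent check.

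For energy, use 25 µg mitochondria, add 4 mM NADH just before starting, include 2 mM ATP, 5 mM creatine phosphate and 0.1 mg/ml creatine kinase, and shake gently. For the precursor, translate fresh or denature it in 8 M urea and dilute fiftyfold into the reaction, particularly if it includes the tightly folding haem-binding domain.

If the plateau persists, compare initial rates at 20 to 25°C, sampling at 0.5, 1, 2 and 3 minutes into ice-cold buffer with valinomycin. Five percent is enough to quantify.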